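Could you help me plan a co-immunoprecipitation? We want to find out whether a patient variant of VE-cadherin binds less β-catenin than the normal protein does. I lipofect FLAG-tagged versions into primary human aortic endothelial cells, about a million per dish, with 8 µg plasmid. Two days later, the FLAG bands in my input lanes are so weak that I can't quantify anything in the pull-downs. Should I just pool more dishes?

Fix bait expression first, or weak recovery could masquerade as weak binding. Pooling leaves the likely obstacle untouched: your cells sense plasmid DNA and suppress its expression through TBK1/IKKε.

Cut the DNA to 2.5 µg per dish. Add the inhibitor MRT67307 at 5 µM alongside the complexes, in complete medium. Rinse at 4 hours and, crucially, restore the inhibitor until hour 24. Wash it out and lyse a day later, treating both constructs and empty vector identically.

Expect around four- to fivefold more bait than without inhibitor. The evidence is modest, so confirm that on your inputs.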